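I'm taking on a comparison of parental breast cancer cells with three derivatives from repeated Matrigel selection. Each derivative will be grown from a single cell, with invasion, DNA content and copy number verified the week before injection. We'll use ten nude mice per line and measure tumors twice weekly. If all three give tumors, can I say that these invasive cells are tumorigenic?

Growth in an animal is another round of selection, and it can promote cells other than those I meant to study. With an invasion-enriched pool, parental-like leftovers can make the tumors while the invaders get the credit.

That requires leftovers in the syringe, though. Each of my derivatives will descend from one cell and be checked just before use. Cloning removes the fellow travelers, and the fresh verification shows that I kept the right cell's progeny.

So the ordinary reading would hold: these three invasive clones can form tumors in nude mice. I'll run the comparison as planned, and report tumor incidence and growth for each clone beside the parent.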